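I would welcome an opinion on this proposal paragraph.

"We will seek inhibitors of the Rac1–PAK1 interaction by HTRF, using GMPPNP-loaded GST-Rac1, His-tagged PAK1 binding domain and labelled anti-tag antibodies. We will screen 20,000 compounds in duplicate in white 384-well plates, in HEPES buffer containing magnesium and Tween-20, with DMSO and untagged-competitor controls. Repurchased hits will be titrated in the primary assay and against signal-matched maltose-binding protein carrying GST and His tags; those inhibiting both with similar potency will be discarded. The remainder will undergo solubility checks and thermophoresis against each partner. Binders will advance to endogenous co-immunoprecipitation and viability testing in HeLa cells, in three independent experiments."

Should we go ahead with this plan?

The scale of the screen sets the first demand on the reagents. Testing 20,000 compounds in duplicate takes roughly 125 plates with controls, so Rac1 must stay active through hours of dispensing and reading. GTP would be hydrolysed too quickly, but GMPPNP resists hydrolysis and magnesium slows its release. Loss of the active state is therefore unlikely to limit a normally batched screen.

Compounds will probably be present at around ten micromolar, against tens of nanomolar protein and less antibody. That excess of several hundredfold leaves room for quenching, aggregation and disruption of tag recognition. However, the doubly tagged maltose-binding protein uses the same antibodies and fluorophores at matched signal, so detection artefacts should appear with similar potency in both assays. Tween-20 and the solubility checks address aggregation. Excess tagged protein could saturate the antibodies, but ordinary assay setup and the untagged competitor would expose an inadequate inhibition window.

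A chelator could pass the counterscreen by removing magnesium and destabilising nucleotide binding. Yet micromolar compound cannot appreciably deplete magnesium at the usual millimolar level. Thermophoresis then asks separately whether each survivor binds a partner, and testing both proteins avoids discarding compounds that act on the PAK1 side.

In cells, only a small fraction of Rac1 is active, and a reversible inhibitor may dissociate during lysis and washing. A negative co-immunoprecipitation would therefore be less informative than a positive one, but it would not erase the biochemical evidence. Viability testing helps flag apparent disruption caused by dying cells, and the proposal does not rely on it as proof of mechanism.

The plan should go ahead as written. The main risks are either small at these concentrations or covered by an existing step, and confidence in the design is fairly high, although a library of this size may contain no useful inhibitor.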